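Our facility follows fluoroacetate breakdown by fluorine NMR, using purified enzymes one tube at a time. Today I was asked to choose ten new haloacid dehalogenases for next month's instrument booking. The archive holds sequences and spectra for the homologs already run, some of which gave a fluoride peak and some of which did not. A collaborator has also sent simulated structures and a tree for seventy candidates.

Whether one of these enzymes releases fluoride depends partly on residues away from its active site, including its flexible C-terminal tail. That holds however the fluoride is detected. Active and inactive homologs can have equally compact simulated pockets and sit on neighboring branches, so I should not let the collaborator's files choose my tubes.

The archive is more useful because it supplies labels. I will count a blank spectrum as a firm negative where the protein still worked on chloroacetate. Next I will align all the complete sequences with structural guidance, one-hot encode every position that varies, and fit a 1,000-tree random forest to those labels.

To see whether it generalizes, I will leave out one sequence cluster at a time and compare it with borrowing the closest assayed relative's result. Should both fail, I will sample broadly. If the forest works, eight tubes go to varied high scorers and two to lower ones. Few such predictions have been tested in advance, so next month's spectra will serve as both check and new training data.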